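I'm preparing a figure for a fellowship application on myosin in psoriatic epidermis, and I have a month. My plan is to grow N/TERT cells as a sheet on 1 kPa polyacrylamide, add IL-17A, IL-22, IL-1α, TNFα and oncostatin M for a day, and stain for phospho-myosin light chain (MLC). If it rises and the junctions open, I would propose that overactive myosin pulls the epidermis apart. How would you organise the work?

Spend the month on stratified tissue. Your mix raises phospho-MLC in monolayers, including those on soft gels, but lowers it in reconstructed human epidermis. Open junctions would not support your proposal either, because they occur in both models, and in monolayers even when myosin is blocked.

Start now with 250,000 cells per insert in 0.5 mL growth medium. Change to 3D barrier medium on day three, airlift on day four, and grow for 10 more days. Give half the inserts each cytokine at 10 ng/mL for 24 hours and leave the rest untreated. Keep parallel cultures for junction staining at 48 hours.

After overnight fixation in 4% formaldehyde, prepare 5 μm paraffin sections and heat them in 10 mM citrate, pH 6.0, at 95°C for 30 minutes. Stain for mono- and diphosphorylated MLC, then measure intensity per field minus background.

Expect the diphosphorylated outline around cells to weaken. Build the figure from those sections, and drop overactive myosin as the premise of the application.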